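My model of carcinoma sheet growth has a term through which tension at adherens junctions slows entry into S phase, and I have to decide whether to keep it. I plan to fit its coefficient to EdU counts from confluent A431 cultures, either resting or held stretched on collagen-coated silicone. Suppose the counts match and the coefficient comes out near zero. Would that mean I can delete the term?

It wouldn't, because I'd be fitting one pathway to the net response. A431 sheets can look indifferent to stretch and still show a junction-dependent decline once focal adhesion kinase (FAK) is inhibited. The likely explanation is that stretch also turns on FAK, which favors growth. Deleting the term could then spoil every prediction I make about weakening junctions.

Since findings are mixed across labs, I need evidence from our own stock. I'll ask for resting and stretched cultures in vehicle, run alongside both in 10 µM PF-573228, present from two hours before loading to the end. A phospho-Tyr925 blot will tell me whether the drug stops FAK's response to stretch.

For each treatment I'll compute stretched over resting EdU fraction. A smaller quotient with drug would fit a hidden brake. I'd then want it reproduced with another means of blocking FAK, and lost after α-catenin knockdown under the same inhibition. I won't equate that decline with the brake's full strength.

The term stays in, and I'll postpone fitting until I have those cultures.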